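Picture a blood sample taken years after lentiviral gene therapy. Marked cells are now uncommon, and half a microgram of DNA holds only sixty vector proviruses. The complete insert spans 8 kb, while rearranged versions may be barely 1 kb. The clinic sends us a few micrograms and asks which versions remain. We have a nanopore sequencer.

Most of us would guess an efficiency for each length, compound the difference over forty cycles, and declare size fractionation essential. The flaw is that we have treated invented numbers as constants, whatever the reaction schedule. When PCR is broken into short, purified rounds, that arithmetic greatly exaggerates the loss of long molecules.

So here is what you do. Pre-amplify for six cycles, then attach unique molecular identifiers and universal tails in two more, cleaning after each stage. Give all that product ten cycles with LongAmp Taq, allowing ten minutes at 65°C for extension. Clean it with 1.0× beads, elute in thirty microliters, and put ten into fresh mix. Keep going until you have done four rounds.

You can expect enough DNA for ligation, and bands reaching the complete insert. Why? Probably because you keep replacing reagents and clearing primer artifacts, though that explanation is unproven. Compare your deduplicated lengths with a few limiting-dilution products, and reserve fractionation for samples that really lack long molecules.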